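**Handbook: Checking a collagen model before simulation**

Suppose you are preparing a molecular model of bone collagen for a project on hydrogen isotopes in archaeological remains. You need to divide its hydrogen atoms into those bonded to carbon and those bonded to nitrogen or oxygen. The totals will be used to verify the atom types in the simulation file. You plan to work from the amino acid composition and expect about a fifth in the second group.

A fifth is the right expectation. That figure causes trouble when it is borrowed to correct measured δ²H. Gelatinised archaeological collagen shows only about 6% exchange after two hours of evacuated online equilibration at 60°C, and because laboratories disagree, analysts must check their own fraction. Your totals describe covalent bonds, which are the same however much hydrogen exchanges during a run.

1. List the number of each residue, including hydroxyproline, because its hydroxyl group contributes to the count.
2. Count backbone hydrogens on nitrogen. Leave out proline and hydroxyproline within the chain, since their nitrogens carry none.
3. Add the hydrogens on nitrogen and oxygen in side chains and at chain ends. Record the protonation states, because they alter the total slightly.
4. Divide by the total number of hydrogens and compare with the simulation file. Both describe the same molecule, so a mismatch points to a counting or assignment error.

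If the counts agree at about a fifth, accept them and start the simulation.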